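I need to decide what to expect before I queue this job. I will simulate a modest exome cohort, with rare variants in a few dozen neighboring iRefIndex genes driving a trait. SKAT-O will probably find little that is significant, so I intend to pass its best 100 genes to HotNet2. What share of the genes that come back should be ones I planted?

I should expect under half, and heating 50 would also leave me below half. Yet demanding a false discovery rate below 0.05 would sacrifice sensitivity or leave too few genes to run. A short, leniently chosen list should give roughly 50–90% precision, rising with cohort size, although that assumes the ideal edge threshold. So I'm changing the input. I'll accept genes with a false discovery rate below 0.5, use the top 20 if fewer qualify, heat them with −log p, and zero everything else.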